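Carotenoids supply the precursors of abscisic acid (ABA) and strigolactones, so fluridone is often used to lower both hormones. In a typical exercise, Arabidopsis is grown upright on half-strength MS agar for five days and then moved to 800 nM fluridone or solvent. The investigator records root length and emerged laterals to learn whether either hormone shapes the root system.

The essential precaution is to score old and new root separately. Tissue present at transfer produces more laterals than controls, apparently because auxin rises transiently. Tissue formed afterwards produces far fewer. Whole-root density confounds both changes with slower elongation, total counts can cancel, and counts confined to new growth omit the stimulation.

First, mark the position of each tip at transfer and collect daily images. On unmarked plates, estimate this position from the length at transfer. Seedlings germinated on fluridone cannot be divided this way.

Second, after three to four days, record lateral number and length for each zone and compare like zones between treatments. An increased count above the mark cannot result from dividing by a shorter length. Stage primordia if initiation must be distinguished from accelerated emergence. Confirm the schedule locally, since it rests on one set of plate conditions. Expect growth inhibition to deepen after about two and a half days, and tip auxin signalling to fall below normal near day six.

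Third, calculate overall density as emerged laterals divided by the distance between the root–shoot junction and the youngest emerged lateral.

Fourth, add back ABA and the strigolactone analogue GR24, and expose mutants of both pathways to fluridone. Expect wild-type responses and no restoration of elongation, which argue against either hormone as the main cause.

Fifth, assay auxin in isolated roots at 8 to 24 hours, as shoots do not share the rise. Auxin mutants offer supporting evidence, chiefly for elongation. Lifelong carotenoid mutants branch poorly and do not predict this early phase.

Sixth, verify the target. Another phytoene desaturase inhibitor should mimic the response, whereas a resistant enzyme should suppress it.

Retinal at about 20 µM is a useful further treatment because it can reverse both branching changes. Assess elongation by day two, as that rescue fades by day three. Retinal depletion and its proposed role in auxin breakdown remain unproven.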